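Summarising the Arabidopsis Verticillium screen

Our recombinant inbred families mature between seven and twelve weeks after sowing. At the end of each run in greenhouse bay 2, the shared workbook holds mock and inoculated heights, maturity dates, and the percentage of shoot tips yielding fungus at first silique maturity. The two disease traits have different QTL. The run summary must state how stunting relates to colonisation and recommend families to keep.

The usual reading is that different QTL mean unrelated traits, but both traits can follow development time.

1. Correlate mock days to maturity with relative height (inoculated divided by mock) and with colonisation, because slow families can be more stunted yet less colonised.

2. Multiply the coefficients to predict the indirect correlation. Two moderately negative values give roughly +0.3, so healthier-looking families would tend to hold more fungus.

3. Compare this with each run's observed correlation, since the pattern may vary by cross and season.

4. Select on both traits, because height alone may favour fungal spread.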